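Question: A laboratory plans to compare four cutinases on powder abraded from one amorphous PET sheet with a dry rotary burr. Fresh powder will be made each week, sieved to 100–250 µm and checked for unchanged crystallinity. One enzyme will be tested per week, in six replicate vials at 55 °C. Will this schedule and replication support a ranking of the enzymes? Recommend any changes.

Model answer: Each treatment is tied to a separate preparation, and the preparations are judged equivalent on one criterion. Differences that this criterion misses will be shared by all the replicates within a treatment, so they will look like reproducible treatment effects.

Milling can convert PET's mobile amorphous fraction into a less degradable rigid amorphous fraction without raising crystallinity, probably through frictional heat. A burr may do so too, to an extent that varies between sessions. An enzyme given a more rigid batch would rank too low, however closely its six vials agreed.

The laboratory should test all four enzymes on every batch, and schedule calorimetry before each batch is used. Triplicate first-heating scans of powder and intact sheet should provide crystallinity and the height of the heat-capacity step at the glass transition. That height, divided by 0.405 J/(g·K), is the mobile fraction, and the noncrystalline remainder is rigid. Replication matters here, because an error of 0.02 J/(g·K) shifts the mobile fraction by five points. Any batch showing a mobile-to-rigid shift beyond that scatter should be replaced with pre-frozen, cold-milled sheet, checked in the same way.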